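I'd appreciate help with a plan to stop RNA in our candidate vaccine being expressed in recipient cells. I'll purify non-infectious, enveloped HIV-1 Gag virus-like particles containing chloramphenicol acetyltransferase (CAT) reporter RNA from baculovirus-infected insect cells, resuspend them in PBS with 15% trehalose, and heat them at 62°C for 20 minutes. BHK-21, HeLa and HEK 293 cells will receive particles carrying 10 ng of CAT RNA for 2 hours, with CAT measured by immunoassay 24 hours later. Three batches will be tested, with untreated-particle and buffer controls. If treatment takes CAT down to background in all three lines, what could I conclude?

I first ask what differs between heated and untreated particles, apart from the state of their RNA. Heat could break them up, in which case less CAT would just mean fewer particles. To reach background that way, though, nearly all of them would have to be lost. An assembled Gag lattice in 15% trehalose, a protein and membrane stabiliser, seems unlikely to be destroyed so completely in 20 minutes. I think a subtler change is likelier, such as denaturation of the baculovirus fusion protein gp64 on the envelope. That would block delivery while leaving the RNA intact, which still meets the aim of preventing expression.

Next I wonder whether the untreated signal is all newly made CAT. The insect cells may make CAT protein, and some could travel with the particles and register in the immunoassay. That could inflate the starting signal and the apparent fold reduction. To overturn the conclusion, it would have to account for essentially all the signal, despite only a fraction of the inoculum entering cells and persisting for a day. Nor could it hide continuing expression in the heated group, since newly made CAT would still be detected. Comparing untreated particles at 2 and 24 hours, or adding cycloheximide, would show how much is new synthesis.

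Provided the untreated particles give a clear signal, and I match doses using the RNA content before heating, I could conclude that the treatment abolishes detectable CAT expression from these particles in all three lines, at this dose and at 24 hours. I would report the reduction as a lower bound set by the assay's detection limit. I wouldn't claim that the RNA was destroyed or that expression is excluded in vivo. Whether the heated particles retain their shape and immunogenicity is the next question for the vaccine.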